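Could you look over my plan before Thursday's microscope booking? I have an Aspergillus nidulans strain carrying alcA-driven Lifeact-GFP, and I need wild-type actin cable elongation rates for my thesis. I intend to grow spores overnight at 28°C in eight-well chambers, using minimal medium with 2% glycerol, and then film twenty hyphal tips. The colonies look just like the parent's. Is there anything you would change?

Change the carbon source. Even glycerol allows enough Lifeact expression to stabilize cables and slow elongation about sixfold, while colonies still look normal.

Grow and film in minimal medium containing 2% threonine plus 0.01% glucose. This pairing of inducer and trace repressor gives less Lifeact than glycerol and largely restores dynamics. Before Thursday, try a few glucose levels around 0.01% in your chambers and choose the dimmest with trackable cables. Expect roughly 0.4–0.6 µm/s. Evidence for the recipe is limited, so if possible check against a separate GFP-tropomyosin strain grown on glycerol.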